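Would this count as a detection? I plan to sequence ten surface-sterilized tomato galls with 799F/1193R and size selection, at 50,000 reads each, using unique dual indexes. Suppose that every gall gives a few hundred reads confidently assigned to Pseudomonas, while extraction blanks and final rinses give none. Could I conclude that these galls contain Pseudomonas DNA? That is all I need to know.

Best answer: You are seeking a minority template amid a mass of related ones, and in that situation the majority can soak up the sequencing and hide things. Plant organelles may well take over 90% of your reads. Labs see very different shares, so look at yours in the ordinary classification output. For a full community survey, this is the reason to run a pilot and, where necessary, add host-matched C3-spacer blockers.

Your supposed result, though, is a positive, and your claim is only presence. Competition from chloroplasts and mitochondria can cost you Pseudomonas reads, but it cannot manufacture them. Recovering more would leave the answer unchanged.

So yes, with those clean controls, that result would support your conclusion. Run the protocol as planned, without blockers, and report Pseudomonas DNA as detected in all ten galls.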